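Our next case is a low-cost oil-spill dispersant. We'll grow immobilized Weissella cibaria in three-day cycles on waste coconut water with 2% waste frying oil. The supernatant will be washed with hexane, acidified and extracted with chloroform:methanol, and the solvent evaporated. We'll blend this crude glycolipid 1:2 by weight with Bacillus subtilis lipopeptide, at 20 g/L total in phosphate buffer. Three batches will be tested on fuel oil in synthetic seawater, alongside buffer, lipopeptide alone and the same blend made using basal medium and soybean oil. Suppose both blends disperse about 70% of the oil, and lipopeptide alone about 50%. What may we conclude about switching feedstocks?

If the switch later proved a mistake despite these results, one explanation would be that waste-derived impurities had diluted or inhibited the glycolipid. Hexane removes most residual oil, while sugars and salts largely stay in the water during chloroform:methanol extraction. Some polar oxidation products could pass through. However, the comparison uses equal weights of crude extract, so any resulting penalty is already included in the measured dispersion. A loss large enough to matter would pull the waste blend towards the lipopeptide's 50%, and it instead matches the conventional blend at 70%.

A less visible possibility is that fatty acids from the oil, rather than microbial glycolipid, supply the improvement. None of the planned controls would distinguish them. Soaps could escape the hexane wash and be extracted after acidification, but Weissella produces acid as it grows on the sugars, so long-chain fatty acids should already be largely protonated and removable by hexane. Some contribution remains possible, and an extract of uninoculated medium would help to assess it. It would mainly change the explanation of the activity, since the blend would still work.

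The assay could also be near a plateau, hiding a difference in potency. A result of 70% leaves room for improvement, and the lower lipopeptide result shows that the test responds to formulation. A difference at lower doses remains possible, but it would not undo the match at the tested dose.

The reasonable conclusion is that waste coconut water and frying oil can replace basal medium and soybean oil without an evident loss of dispersion in this formulation and test. Both blends outperform lipopeptide alone by about 20 percentage points, and the waste-derived extract needs no further purification to achieve that. The size of the saving will depend on extract yield, solvent use and the cost of the lipopeptide, which makes up two thirds of the blend.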